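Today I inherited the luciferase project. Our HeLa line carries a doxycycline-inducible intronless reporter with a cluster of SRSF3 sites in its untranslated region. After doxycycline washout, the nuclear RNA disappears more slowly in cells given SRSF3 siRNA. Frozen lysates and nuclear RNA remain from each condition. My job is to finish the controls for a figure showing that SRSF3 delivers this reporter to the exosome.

The usual finish would be an SRSF3 and actin blot, another siRNA and a rescue, but all could succeed without SRSF3 delivering anything. HeLa cells depleted of SRSF3 also lose some RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT. That loss could account for much or all of our slower decay.

So the lysates come first. I will blot each for those three proteins, SRSF3, RRP40 and actin, running full, half and quarter loads of control to estimate any drop. In the nuclear RNA, I will measure a promoter upstream transcript that NEXT normally clears, with a fresh RRP40 knockdown as the positive control. If it rises along with luciferase, I should suspect a general defect.

Adding back MTR4 alone would not settle things, because RBM7 and ZCCHC8 can stay low. A better extension is to mutate the reporter's sites and follow decay in undepleted cells, sampling nucleus and cytoplasm since export may change too.

For now, the legend will say that SRSF3 promotes reporter turnover, through recruitment, maintenance of NEXT, or both.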